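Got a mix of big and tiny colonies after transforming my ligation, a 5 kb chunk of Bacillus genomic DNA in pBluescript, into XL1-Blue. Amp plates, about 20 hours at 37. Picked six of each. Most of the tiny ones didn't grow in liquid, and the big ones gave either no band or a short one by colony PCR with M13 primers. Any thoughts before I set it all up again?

Your insert is probably toxic at pBluescript's high copy number, as Bacillus DNA often expresses strongly in E. coli. The big colonies would then be empty vector or deletions, and the tiny ones either sick recombinants or ampicillin satellites.

1. Look at the plates first. Tiny colonies clustered around big ones are satellites. Restreak any isolated ones on fresh carbenicillin at 30°C.
2. Miniprep and digest any tiny ones that grew and the big ones with no band. Colony PCR often fails at 5 kb, so you may already have the clone. A band around 200 to 250 bp means empty vector, while longer ones suggest deletions or stray fragments.
3. For the repeat, use a low-copy vector such as pWSK29 or pACYC184. Grow at 30°C, adding 0.2 to 0.5% glucose and omitting IPTG if there's a lac promoter. Use 100 µg/mL carbenicillin for AmpR vectors.
4. Cut with two enzymes, dephosphorylate and gel-purify the vector, then ligate 50 ng with a two- to threefold molar excess of insert. Include a vector-only ligation, since similar colony counts would point to ordinary background.

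If you still get only deletions, clone it in smaller pieces or move to a single-copy BAC. Sequence the whole final plasmid, because toxicity also selects for point mutations.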